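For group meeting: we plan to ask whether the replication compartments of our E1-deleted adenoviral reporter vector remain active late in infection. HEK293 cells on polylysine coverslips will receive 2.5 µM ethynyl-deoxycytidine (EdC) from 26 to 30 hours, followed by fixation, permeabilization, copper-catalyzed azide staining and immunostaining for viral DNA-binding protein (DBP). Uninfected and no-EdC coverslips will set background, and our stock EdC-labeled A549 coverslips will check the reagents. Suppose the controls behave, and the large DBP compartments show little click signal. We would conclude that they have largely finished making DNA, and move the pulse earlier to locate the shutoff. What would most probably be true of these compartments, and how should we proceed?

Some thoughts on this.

Weak click signal means little accessible label was incorporated, which implies little synthesis only if the cells can turn EdC into a usable nucleotide. The E1 deletion should not halt replication, because HEK293 cells supply E1, and adenoviral DNA synthesis would ordinarily still be expected at 26 to 30 hours. Large DBP compartments fit that expectation without proving it.

Failed chemistry is excluded by the A549 coverslips. Poor access is unlikely where antibodies reach DBP, since the azide is much smaller. A four-hour pulse at this modest dose is also unlikely to shut replication down through toxicity.

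That leaves metabolism. EdC labels DNA largely after deamination, entering it as EdU, so its efficiency depends on enzymes such as cytidine deaminase, whose activity varies widely among lines. HEK293 cells have little cytidine deaminase compared with A549 cells and may therefore label poorly. Previously labeled A549 coverslips bypass this step entirely. Uninfected HEK293 cells could expose the problem, but if treated merely as background, their darkness would look like success. In a growing culture, a substantial fraction should have bright S-phase nuclei after four hours.

The compartments are thus most probably still making DNA, with EdC failing to report it. Confidence in that explanation is moderate, and would fall considerably if uninfected HEK293 nuclei labeled brightly. Moving the pulse earlier would carry the same weakness to a new time point.

The next step is to keep the 26 to 30 hour window and compare EdU with EdC in infected and uninfected HEK293 cells, treating uninfected S-phase nuclei as the positive control. EdU signal within DBP compartments would establish continuing synthesis. If they remain dark despite bright control nuclei, confirm by qPCR that viral genomes have stopped accumulating before searching for an earlier shutoff.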